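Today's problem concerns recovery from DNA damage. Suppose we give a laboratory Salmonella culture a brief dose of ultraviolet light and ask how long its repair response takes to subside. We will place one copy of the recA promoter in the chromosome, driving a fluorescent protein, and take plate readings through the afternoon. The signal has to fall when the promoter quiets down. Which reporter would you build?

Begin with mNeonGreen fused to the ASV degradation tag, and expect a half-life near an hour. You may be tempted by AAV or LVA, which clear protein faster on plasmids. But there is a Salmonella strain in which both make single-copy reporters vanish on a plate reader, strong promoter or not. You might conclude that repair never started.

Not every lab gets the same result, so irradiate untagged, ASV and AAV versions at your locus alongside nonfluorescent cells. If AAV stays dark while ASV rises and falls clearly, follow recovery with ASV.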